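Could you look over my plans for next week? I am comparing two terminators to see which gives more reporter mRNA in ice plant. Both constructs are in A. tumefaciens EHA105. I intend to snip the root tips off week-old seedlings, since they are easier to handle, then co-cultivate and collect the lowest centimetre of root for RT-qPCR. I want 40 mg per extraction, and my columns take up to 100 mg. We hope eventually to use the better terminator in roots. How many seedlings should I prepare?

The most important change is to collect cotyledons. In young ice plant seedlings, EHA105 gives expression mainly there, with no detectable GUS staining in roots. Cutting the root tip helps more seedlings transform, but it does not tell you where expression occurs. Root samples could make both terminators look useless.

1. Use three-day-old seedlings and remove their root tips. Five-day-old seedlings are nearly as good, but week-old ones mostly fail, and what expression remains is in hypocotyls.
2. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone. Co-cultivate for two days and allow one day of recovery.
3. Infect a parallel batch with intron-containing GUS, ideally using your strain and promoter, and stain the seedlings whole. Bacteria cannot splice the intron, so the colour shows which plant organs express.
4. Weigh spare cotyledon pairs and calculate n = target mass / mass per pair. If a pair weighs 0.8 mg, each 40 mg pool needs 50 seedlings. Expect about three quarters to contribute expressing cotyledons, and substitute your own staining rate when you have it. The fraction of expressing cells may be far lower.
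5. Cut off the cotyledons, blot them and freeze them immediately. Leave out hypocotyls and roots, which would probably dilute the signal.
6. Amplify a plant reference transcript, and include no-RT and plasmid controls. If only the reference amplifies from your cDNA, inspect the stained batch before blaming either construct.

For the later root work, try A. rhizogenes A4 or A8196 on three-day-old seedlings. Sample one to two days after co-cultivation, because expression fades within about a week. That advice is less secure, so verify it with intron-containing GUS.

The EHA105 pattern also rests on limited staining evidence, and sensitive RT-qPCR might detect root expression that staining misses. Map it again if you change plant, strain or delivery method.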